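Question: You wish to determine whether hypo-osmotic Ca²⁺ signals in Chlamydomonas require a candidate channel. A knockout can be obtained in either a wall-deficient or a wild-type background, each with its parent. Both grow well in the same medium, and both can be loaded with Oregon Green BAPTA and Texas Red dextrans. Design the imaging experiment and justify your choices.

Model answer: One background already has a defect at the cell surface, where the stimulus is presumably detected. A loss-of-function test is informative only if the starting cell has the function. If an existing defect interrupts the pathway, directly or through altered physiology, removing a second component reveals nothing.

Wall deficiency appears to be such a defect. Although freer swelling might be expected to open more channels, these strains lack detectable hypo-osmotic spikes, on the limited evidence available. A role for wall-membrane attachment is plausible but unproven, and the cells are not simply unable to signal, since they can exceed walled cells in sensitivity to NaCl. Parent and knockout would probably look identical, and an essential channel might be dismissed.

I would therefore compare the walled knockout with its walled parent. Attached cells would be moved rapidly from buffer containing about 300 µM free Ca²⁺ into deionized water with 50 µM CaCl₂, as gentle dilution fails even in competent cells. At least half of the parental cells should respond. I would image about 60 cells per genotype, so that finding no responders would put the upper limit near 5%. Recording at 3-5 frames per second, I would score baseline-normalized ratios above 1.03 for at least two successive frames, because a 10% cutoff would miss most of the parent's spikes.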